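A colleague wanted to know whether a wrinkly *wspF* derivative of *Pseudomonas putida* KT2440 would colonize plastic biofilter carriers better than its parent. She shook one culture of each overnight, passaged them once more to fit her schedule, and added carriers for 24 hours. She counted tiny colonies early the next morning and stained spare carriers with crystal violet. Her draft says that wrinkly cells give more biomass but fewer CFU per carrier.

The draft attributes both measurements to wrinkly cells, but the colonies were counted before their shape could be judged. Each shaken passage gave any smooth variants, relieved of expensive matrix synthesis, an opportunity to gain ground. Growth on a carrier does not necessarily remove them.

She should repeat the work from three separate wrinkly colonies, omit the extra passage, and disperse aggregates before inoculating. Above all, she should plate both the inocula and the carrier suspensions, wait for morphology to develop, and count each type against parent colonies plated the same day. Each replicate needs its smooth proportion at both stages, plus total and wrinkly CFU, calculated as count × dilution factor × recovery volume / plated volume.

A smooth minority of a quarter would make her wrinkly count a third too high. The real proportion is unknown, as the expectation is borrowed from a single *P. fluorescens* allele.

Biomass and CFU can diverge, although she should check for clumping. If smooth colonies appear, the stain also describes a mixture.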